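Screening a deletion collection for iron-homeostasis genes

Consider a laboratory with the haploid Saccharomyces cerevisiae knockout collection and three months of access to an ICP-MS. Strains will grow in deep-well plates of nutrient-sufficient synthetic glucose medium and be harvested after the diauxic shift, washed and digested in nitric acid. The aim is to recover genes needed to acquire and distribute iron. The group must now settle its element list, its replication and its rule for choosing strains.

The most consequential decision is to select for high molybdenum as well as low iron or copper. Under these conditions, cells lacking high-affinity iron uptake can keep Fe, Cu, Co, Mn and Zn statistically normal while Mo rises as much as roughly twofold. Neither low iron nor compensating metals can be relied on to find them. The Mo-only profile derives from one screen in synthetic medium, however, and other laboratories see Fe or Cu fall.

1. Pilot the conditions. Make sure the medium supplies enough molybdate to quantify in cells. Confirm that Mo rises in fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type with the intended harvest time and washes, and examine their Fe and Cu. Do not assume the response carries over to buffered or iron-poor media.

2. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied. Aim for four cultures per strain, because a single culture may lose about half the hits.

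3. Normalize for biomass and plate, and calculate Z = (strain value − reference median) / robust standard deviation. Begin with Mo above 3.5, or Fe or Cu below −3.5. Adjust according to control recovery and the false discovery rate. Plan for a few dozen Mo hits.

4. Sort those hits provisionally. High Mo, alone or with low Fe or Cu, points first to iron uptake, iron handling or copper supply. Mitochondrial dysfunction is the main alternative, especially with low K and Mn. Low Mg, P and Co suggest a vacuolar ATPase defect.

5. Test iron status before molybdate or sulfate transport. Assay growth under iron chelation, iron-regulon induction, and restoration of growth and normal Mo by extra iron or copper. Check respiration on glycerol with and without these supplements, and record spent-medium pH.

Mo only nominates candidates, and why it rises is unknown. Some mitochondrial and general transcription mutants also raise it alone, while many iron-related deletions leave it unchanged.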